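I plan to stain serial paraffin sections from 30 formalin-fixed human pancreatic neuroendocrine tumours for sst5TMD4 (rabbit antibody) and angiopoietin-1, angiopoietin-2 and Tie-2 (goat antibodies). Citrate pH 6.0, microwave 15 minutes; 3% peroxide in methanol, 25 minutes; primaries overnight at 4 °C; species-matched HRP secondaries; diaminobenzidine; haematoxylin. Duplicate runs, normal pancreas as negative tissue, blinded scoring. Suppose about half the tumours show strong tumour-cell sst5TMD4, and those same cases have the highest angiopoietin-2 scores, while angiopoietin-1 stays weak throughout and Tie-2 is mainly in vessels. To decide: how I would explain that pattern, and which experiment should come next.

The score begins with protein made in a cell, which must survive fixation, be exposed by retrieval, bind antibody and finally generate brown deposit. At the first step, sst5TMD4 stays with its cell, whereas angiopoietin-2 is secreted and can leave or bind elsewhere. Staining therefore shows retained protein rather than output. Endothelium is a major source, so vascular tumours could score highly unless tumour cells and vessels are scored separately.

During fixation and retrieval, some blocks may lose more antigen than others, making two stains rise and fall together. This would require large differences in preservation, and comparable vascular Tie-2 staining across cases would argue against it.

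At detection, surviving peroxidase or sticky secondary antibody could deposit colour without any target. However, 25 minutes in 3% peroxide is a thorough block, and the serial sections provide a useful comparison. Angiopoietin-1 and Tie-2 use the same anti-goat detection and chromogen as angiopoietin-2, so background strong enough to create the pattern would also darken those tumour cells. It does not. The anti-rabbit secondary merits a primary-omission slide, but could not explain the matching goat stain. These comparisons do not establish the specificity of each primary, which needs separate confirmation.

The likeliest explanation is a real association between sst5TMD4 and an angiopoietin-2-rich state in a subset of tumours. With little angiopoietin-1 and mainly vascular Tie-2, this fits paracrine signalling that destabilises vessels and favours angiogenesis, although it does not show that the receptor drives it. The next experiment should express sst5TMD4 in a pancreatic neuroendocrine line such as BON-1 or QGP-1, alongside empty vector and full-length sst5, and measure angiopoietin-2 RNA and secreted protein. Fixed pellets of those cells can also validate the rabbit antibody. If secretion rises, test the conditioned medium on endothelial sprouting with and without angiopoietin-2 blockade.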